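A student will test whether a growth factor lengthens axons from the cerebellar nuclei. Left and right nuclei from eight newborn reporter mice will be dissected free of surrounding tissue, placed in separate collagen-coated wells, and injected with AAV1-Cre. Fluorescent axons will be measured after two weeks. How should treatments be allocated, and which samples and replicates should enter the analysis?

Model answer: Axons are being assigned an origin by an indelible label, applied in a fluid that can spread. That overstates a structure's output if other neurons lie within the fluid's reach. In the intact mouse, AAV1-Cre from a seemingly contained cerebellar injection can infect parabrachial neurons, probably via the superior cerebellar peduncle. Their labeling of reuniens and amygdala then passes as cerebellar, and substantially affected animals must be excluded.

These nuclei, though, are isolated before injection. The wells hold no parabrachial neurons, so however far the vector spreads, every axon comes from the explant. No exclusions or spare animals are needed for leakage.

Randomly assign one nucleus from each mouse to growth factor and the other to vehicle. Measure blind, average within each explant, and analyse the eight pairs with the mouse as the replicate.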